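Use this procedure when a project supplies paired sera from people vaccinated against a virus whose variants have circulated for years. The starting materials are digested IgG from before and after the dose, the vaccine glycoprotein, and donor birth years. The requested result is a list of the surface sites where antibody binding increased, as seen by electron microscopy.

1. Use the birth years to choose older variants the donors probably encountered, and prepare their glycoproteins alongside the vaccine's. This choice matters most. Multivalent binding can reactivate memory cells whose individual Fabs hold the vaccine protein too loosely to be imaged, although they bind an older variant well.
2. Mix each time point with each protein separately. The microscope cannot tell variants apart in stain, and every variant needs a baseline to separate boosting from standing immunity.
3. Purify and stain with short, equal delays. Without rebinding, the surviving fraction is exp(−k_off × t), where k_off is the dissociation rate and t is time away from free Fab. At 0.001 per second, about a sixth survives half an hour, however long you incubated.
4. Score increases within each protein, then merge the lists, because any single protein may miss sites.
5. Test sites found only on older variants by competition with both sera, as direct evidence for this effect is limited. Label unseen sites "undetected," since weak binders may still be present.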